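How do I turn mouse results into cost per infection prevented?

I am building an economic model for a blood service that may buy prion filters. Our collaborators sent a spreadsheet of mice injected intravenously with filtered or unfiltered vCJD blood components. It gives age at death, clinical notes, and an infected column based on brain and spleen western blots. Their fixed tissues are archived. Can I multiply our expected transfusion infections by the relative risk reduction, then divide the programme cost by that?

Have the mice rescored first, using prion protein immunohistochemistry on spinal cord, healthy survivors included. Blood-borne infection can appear only there, or cause transmissible neurological illness without detectable abnormal protein, so your spreadsheet could exaggerate the benefit.

Run your calculation three times: with blot positives, with all mice showing abnormal protein, and with unexplained neurological signs or lesions added. Carry the confidence intervals through. Otherwise negative mice without cord histology are indeterminate, so model them both ways. Present the costs as scenarios, because whether humans develop these forms is unknown.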